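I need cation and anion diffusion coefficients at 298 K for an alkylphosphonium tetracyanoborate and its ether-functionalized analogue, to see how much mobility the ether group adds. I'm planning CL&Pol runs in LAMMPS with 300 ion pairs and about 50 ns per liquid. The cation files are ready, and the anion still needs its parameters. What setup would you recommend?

The natural first move is a CHELPG fit for the anion, perhaps checked with a quick nonpolarizable run at 400 K. The trends would look fine, but your polarizable runs would give diffusion several times below experiment and anions with a tendency to aggregate. The ether cation would still come out ahead. However, the size of its lead changes with the charge scheme, and that is the very number you want.

Calculate atomic dipole moment corrected Hirshfeld (ADCH) charges for tetracyanoborate instead, and enter them before adding the Drude particles. Next, scale the Lennard-Jones epsilon values only where one atom belongs to a cation and the other to an anion, keeping the full ionic charges. Read through the resulting pair coefficients. With ADCH, scaling the cation–cation and anion–anion entries too would drop the density below experiment and make diffusion roughly an order of magnitude too fast.

Set up as described, the models match measured density and diffusion. Use that setup for both boxes, and report the absolute coefficients together with their ratio.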